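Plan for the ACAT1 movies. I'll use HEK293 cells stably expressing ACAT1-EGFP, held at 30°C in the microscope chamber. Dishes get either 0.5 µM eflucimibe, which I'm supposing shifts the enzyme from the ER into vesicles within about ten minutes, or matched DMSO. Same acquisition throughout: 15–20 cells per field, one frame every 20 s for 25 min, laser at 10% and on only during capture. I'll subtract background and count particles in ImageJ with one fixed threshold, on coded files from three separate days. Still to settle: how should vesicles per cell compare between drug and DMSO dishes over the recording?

My first question is whether the drug could run short. Assuming 2 mL per dish, 0.5 µM is 1 nmol, or about 6 × 10¹⁴ molecules. A million cells with a generous ten million enzymes each would offer roughly 10¹³ sites, so the drug is in large excess. Eflucimibe is lipophilic, and some will go to plastic and any serum, but it is a potent inhibitor and should enter membranes readily. Losses would have to be severe to abolish the response.

Next I'll compare the clocks. At 30°C, membrane traffic might run roughly one and a half to two times slower than at 37°C, but this is well above the 15–20°C range where transport blocks appear. Even if the supposed ten minutes stretched to twenty, it would fit in the recording. A frame every 20 s gives about 30 frames across a ten-minute rise. Vesicles may move too far between frames to track, but I only need to count them.

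Bleaching could push dim particles below the fixed threshold. There are about 76 exposures, which at a rough half second each means under 40 s of illumination. At modest power I'd expect limited fading of EGFP, shared by both groups and visible in total cell fluorescence. Concentrating enzyme from a diffuse network into spots should raise local brightness by more than that fading lowers it. Bleaching might trim late counts, but it is unlikely to erase the difference.

Taking the proposed redistribution as given, I expect both groups to start with similar low counts, including a few bright ER junctions scored as particles. Vesicles per cell should then climb in the eflucimibe dishes over the first several minutes, stand clearly above DMSO by about 10–15 minutes, and remain higher to 25 minutes, probably levelling off. DMSO counts should stay roughly flat. The plan can run as written.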